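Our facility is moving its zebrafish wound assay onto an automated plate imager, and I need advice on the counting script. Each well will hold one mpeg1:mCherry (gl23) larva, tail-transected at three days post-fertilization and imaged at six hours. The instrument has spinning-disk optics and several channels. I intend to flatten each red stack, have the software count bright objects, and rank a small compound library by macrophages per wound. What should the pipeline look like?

Build it around two channels and unflattened stacks. Some neutrophils carry this red reporter, so even perfect detection of red objects will overestimate macrophages. Where a green neutrophil marker is also present, these cells account for around a seventh of the labeled cells at a six-hour tail wound. A compound that only keeps neutrophils away could therefore climb your macrophage ranking.

1. Produce screening larvae by crossing gl23 with mpx:GFP (i114), and load those that express both transgenes.
2. Reserve wells for siblings carrying just one transgene. Use them to fix the intensity cutoffs and measure bleed-through on this instrument.
3. Program red and green optical sections from one side of the tail to the other. Keep the slices, since a projection can merge a macrophage with a neutrophil above it.
4. Have the script restrict every count to the area between the end of the caudal vascular loop and the cut edge.
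5. Segment cells in the slices, link outlines across depth so that each cell counts once, and split overlapping cells.
6. Assign each object to red-only (R), green-only (G) or double-positive (D). Require both signals to be spread throughout the same outline for D. Average green intensity is not sufficient, because a red cell with a bright green inclusion belongs in R.
7. Export all three counts per well, along with D/(R + G + D) for each compound and the vehicle. Add D/R to show the relative overcount that red detection alone would produce.

Set the neutrophil output to G + D and the macrophage output to R, and rank the library on R relative to vehicle.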